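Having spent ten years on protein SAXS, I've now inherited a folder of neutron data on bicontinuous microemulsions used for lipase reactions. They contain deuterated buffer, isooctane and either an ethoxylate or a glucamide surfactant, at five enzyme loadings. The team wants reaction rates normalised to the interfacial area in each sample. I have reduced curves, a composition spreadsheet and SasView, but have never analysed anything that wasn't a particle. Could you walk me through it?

You can get the area from Porod's law, which needs no particle model. The peak reflects the repeat distance between water domains, so skip Guinier and P(r).

1. Check that the curves are in cm⁻¹ and the isooctane was protiated, which I assume here. Deuterated oil would highlight the film and need a different analysis.
2. Calculate the aqueous volume fraction φ, counting headgroups with the buffer and tails with the oil. D2O and isooctane have scattering length densities of about 6.4 and −0.5 × 10⁻⁶ Å⁻². Correct for any H2O added with the enzyme and for glucamide OH exchange.
3. Fit the peak with SasView's teubner_strey model, up to about twice the peak position, to get the spacing d and correlation length.
4. Fit the tail, typically 0.1–0.3 Å⁻¹, with a custom model, I = P exp(−q²σ²)/q⁴ + B. The roughness σ is usually a few ångströms. B is mainly incoherent scattering from hydrogen, which buffer subtraction won't remove, so fix it for each sample from the highest-q data where possible. Check that q⁴exp(q²σ²)(I − B) has a plateau.
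5. Subtract B and calculate the invariant Q, the integral of q²I, extrapolating both ends. Then S/V = πφ(1−φ)P/Q, which needs no absolute scale. With q in Å⁻¹, multiply by 10⁴ for m²/mL, and expect roughly 50–300.
6. Cross-check against S/V = P/(2πΔρ²), first multiplying P by 10⁻⁸ if intensity is in cm⁻¹ and Δρ in Å⁻². Agreement within about 20% is reasonable. Otherwise, revisit B and the contrast.
7. Both estimates share P, so also compare with the geometric estimate S/V ≈ 14φ(1−φ)/d. Sugar headgroups like glucamide's may add high-q scattering that lowers σ and inflates P, making rates per area look too low. Treat those Porod areas as apparent. If they lack a plateau or exceed this estimate by clearly more than the ethoxylates do, use it for both series and label it model-dependent.
8. Divide the rate per mL of microemulsion by the area per mL, and also report it per mg of enzyme.

The lipase usually scatters negligibly, and the area may barely change with loading. If the tails are too noisy, use 1/d for relative areas at fixed φ. Treat differences under about 20% between the two surfactants cautiously, since their headgroups hydrate differently.

Check that the assays matched the SANS samples in temperature, substrate and D2O content. Ethoxylates are especially temperature sensitive, and fatty acid products alter the interface, so use initial rates.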